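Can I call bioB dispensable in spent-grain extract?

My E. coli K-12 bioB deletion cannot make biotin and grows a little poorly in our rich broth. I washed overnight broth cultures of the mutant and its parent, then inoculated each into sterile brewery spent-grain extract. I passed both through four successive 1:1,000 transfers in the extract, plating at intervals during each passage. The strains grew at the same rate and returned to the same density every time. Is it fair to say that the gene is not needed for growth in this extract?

Best answer: A hasty verdict of "leftover biotin" would throw out a sound result. Your conclusion is fair.

That objection applies when cells go from rich broth into an assay lasting only a few generations. Washing leaves their internal cofactor in place, and because it is reused, a mutant can divide normally for a while without making any. In that situation, you would repeat the assay with cells grown in defined medium with limiting biotin, alongside an add-back control.

Your transfers already settle the matter. Regrowth after each 1:1,000 dilution takes log2(1,000), or about ten, doublings, so you have followed about forty. A starting store Q supports roughly log2(Q/Qmin) doublings, where Qmin is the least a cell needs. To last through your experiment, the original cells would have needed about a trillion times their minimum, which is impossible.

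Compare the growth rates and yields as usual, and report that bioB is dispensable in this extract over about forty generations. You need no special preculture. If you want to know why the gene is dispensable, measuring biotin in the extract is a sensible next step.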